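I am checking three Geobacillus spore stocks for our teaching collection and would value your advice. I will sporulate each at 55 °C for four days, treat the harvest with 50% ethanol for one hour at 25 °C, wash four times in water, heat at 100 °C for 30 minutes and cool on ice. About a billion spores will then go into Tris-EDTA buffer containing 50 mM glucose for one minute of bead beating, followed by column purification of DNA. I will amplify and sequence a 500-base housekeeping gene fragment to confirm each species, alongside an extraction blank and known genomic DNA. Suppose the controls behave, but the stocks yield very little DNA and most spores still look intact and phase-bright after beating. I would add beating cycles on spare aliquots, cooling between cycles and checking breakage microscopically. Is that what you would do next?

The microscope gives you the most useful evidence here. A phase-bright spore still has a dehydrated core, with its DNA enclosed by the cortex and coat, and ordinary column reagents will do little to release it. If most spores look like that after beating, you have a direct explanation for the low yield. One minute is also a fairly short treatment for such small, tough objects.

Could the preparation have destroyed the DNA first? Mature spores tolerate 50% ethanol well, and although thirty minutes at 100 °C would injure those of many species, Geobacillus spores are exceptionally heat resistant. Their DNA is protected by core dehydration and bound proteins, and you need only a 500-base stretch. It matters little whether the heat and glucose encourage germination, since beads can break dormant spores directly.

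Too little starting material is also unlikely. A billion genomes of roughly 3.5 million base pairs amount to nearly four micrograms, so even partial recovery would supply many reactions. Your known DNA shows that the PCR works, and the clean blank argues against reagent contamination. Neither proves that the column recovers DNA efficiently, but there is little reason to suspect it while the spores remain visibly unopened.

Further beating does bring heating and shearing. Cooling between cycles handles the first, and fragments several kilobases long will still be ample for your target. Using spare aliquots protects the stocks, while checking breakage lets you stop once you have enough. Adding a germination step or chemical coat removal would give you another procedure to optimize before you had exhausted the simple one.

So yes, I would add cycles just as you propose. I am fairly confident that yield will rise as the intact, bright spores disappear, although the number of cycles will depend on your beads and instrument. Use the shortest treatment that breaks most of them, and carry that extract through to sequencing.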